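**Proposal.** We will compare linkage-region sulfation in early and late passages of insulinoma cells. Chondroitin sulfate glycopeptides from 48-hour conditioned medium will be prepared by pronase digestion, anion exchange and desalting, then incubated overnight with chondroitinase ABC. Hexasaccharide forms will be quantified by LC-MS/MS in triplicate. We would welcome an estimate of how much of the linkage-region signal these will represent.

**Review.** The estimate depends on an enzyme reaching its end point in a concentrate of mixed composition. Substances that accompany a target can interfere with its detection, so it reads low. In fluorescent screens for membrane damage, for instance, acidic culture fluid can wipe out the reporter's spectral peaks, although by an unknown mechanism.

Your concentrate will contain nucleic acids, which co-purify on anion exchange and inhibit chondroitinase ABC. Hexasaccharides may therefore be a minority despite the overnight incubation, with octasaccharides dominant. The share will probably depend on nucleic acid load and enzyme dose, so I cannot give you a figure, but your sulfation profiles could omit most of the material.

Please insert a two-hour benzonase digestion at 37 °C after desalting, followed by heat inactivation and ultrafiltration, ahead of the chondroitinase. Pilot it against untreated aliquots, summing each remnant size across charge states, adducts and sulfate losses. The hexasaccharide share should rise. In both arms, search for longer remnants too, particularly those 379.1115 and 459.0683 Da heavier.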